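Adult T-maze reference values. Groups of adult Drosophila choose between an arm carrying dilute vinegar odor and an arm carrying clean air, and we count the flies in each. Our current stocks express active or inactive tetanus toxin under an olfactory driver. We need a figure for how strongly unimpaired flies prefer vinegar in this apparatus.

Most people would first average the inactive-toxin runs. However, that protein can itself blunt behavior, placing flies between unimpaired and silenced animals.

1. Run matched flies expressing neither toxin alongside both stocks, because they supply the unimpaired reference.
2. Calculate (odor count − air count)/total count per run, and quote the non-expressing mean as normal.
3. Subtract the inactive-toxin mean and attach a confidence interval. Larval evidence cannot tell you whether these adults are affected.
4. Until that is done, flag the inactive-toxin value as possibly too low, so nobody concludes that vinegar attracts poorly.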